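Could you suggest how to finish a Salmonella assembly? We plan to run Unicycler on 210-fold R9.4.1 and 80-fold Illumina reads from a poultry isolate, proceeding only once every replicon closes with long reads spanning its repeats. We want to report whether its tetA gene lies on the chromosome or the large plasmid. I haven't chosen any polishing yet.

A misjoin would be most people's concern, but your requirement for spanning reads covers that.

An accurate draft can still hold mistakes that its final corrector cannot reach. That is probably why running medaka before NextPolish pays with reads like yours: despite briefly creating thousands of errors, it leaves about six, against several dozen without it.

For that gain to matter, though, the answer must depend on individual bases. Yours depends on which molecule carries a gene over a kilobase long. A few dozen small errors across the genome can neither hide that gene nor move it.

Polish with a round of NextPolish as usual, search for tetA, and report the replicon that contains it.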